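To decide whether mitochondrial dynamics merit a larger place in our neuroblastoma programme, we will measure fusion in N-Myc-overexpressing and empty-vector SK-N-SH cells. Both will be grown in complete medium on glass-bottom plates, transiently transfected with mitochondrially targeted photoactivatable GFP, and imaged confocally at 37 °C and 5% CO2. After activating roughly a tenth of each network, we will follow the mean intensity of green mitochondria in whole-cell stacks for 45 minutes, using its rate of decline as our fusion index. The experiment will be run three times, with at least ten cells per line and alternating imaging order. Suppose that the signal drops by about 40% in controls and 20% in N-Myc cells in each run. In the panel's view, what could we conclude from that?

I'll begin with how much dilution these numbers imply. A 40% fall means the activated GFP has spread through about 1.7 times its starting volume, and a 20% fall means about 1.25 times. Starting from a tenth of the network, complete mixing would give a fall of roughly 90%, so neither line is running out of unlabelled partners.

Could the signal be fading because mitochondria are destroyed? Basal mitophagy in complete medium generally takes days to turn over the population, so I would expect a loss of a few percent at most in 45 minutes, against a gap of 20 percentage points. Removing a green mitochondrion also does little to the mean intensity of those remaining, and whole-cell stacks keep moving ones in view. Photobleaching does lower the mean, but with matched settings it should affect both lines similarly, shifting the absolute rates without creating the difference.

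I also wonder about spread that needs no fusion. Matrix GFP crosses an already connected tubule in seconds to a minute or so, so a highly connected network could dilute the label before the first stack and appear slow afterwards. To exhaust its room for dilution, though, the label would have to fill well over half of the N-Myc network at the outset. That would be obvious in the first images, and I have no reason to assume it when about a tenth is being marked. Existing connections also cannot readily explain a decline sustained over tens of minutes.

I would conclude that N-Myc overexpression reduces fusion-dependent matrix mixing in these SK-N-SH cells, to roughly half the control rate on this index. That justifies giving mitochondrial dynamics further attention. It does not yet show whether the cause lies in the fusion machinery or in less frequent encounters between mitochondria, or whether the change matters for tumour behaviour.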